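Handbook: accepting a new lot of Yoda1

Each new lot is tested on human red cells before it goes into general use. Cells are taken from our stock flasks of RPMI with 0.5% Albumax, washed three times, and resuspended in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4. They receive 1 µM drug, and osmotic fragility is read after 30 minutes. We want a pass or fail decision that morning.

The cells meet the drug in saline with 2 mM calcium, having been washed free of culture medium. When Yoda1 is given in RPMI/Albumax itself, this dose takes about 6 hours to cause detectable dehydration, probably because calcium is low, and an early reading could condemn a good lot. In this buffer the response appears within half an hour, so the usual short test is sound.

1. Divide one donor's washed suspension among three tubes. Sharing a suspension keeps donor differences in fragility out of the comparison.
2. Add the new lot at 1 µM to one tube, a trusted lot at 1 µM to another, and matching solvent to the third. The trusted lot shows whether today's cells can respond.
3. Hold the tubes at 37 °C for 30 minutes, staggering additions if necessary so that exposures are equal.
4. Transfer 10 µL from each tube into 250 µL of each saline in a graded hypotonic series. Cover the range from no lysis to complete lysis, because the fit needs both plateaus.
5. Wait 5 minutes, centrifuge, and read the supernatants at 415 nm. With intact cells removed, absorbance reports released haemoglobin.
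6. Fit a four-parameter sigmoid to each series and record C50, the tonicity at half-maximal lysis. Subtract the solvent value from each drug value. A negative difference indicates dehydration, since shrunken cells take up more water before bursting.
7. Pass the new lot if it gives a clear negative shift comparable to the trusted lot's. If only the trusted lot works, remake the new stock and repeat before rejecting it, in case of a dilution error. If neither works, check the stocks, buffer, cells and assay.

Record the decision that morning. No overnight incubation is needed.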